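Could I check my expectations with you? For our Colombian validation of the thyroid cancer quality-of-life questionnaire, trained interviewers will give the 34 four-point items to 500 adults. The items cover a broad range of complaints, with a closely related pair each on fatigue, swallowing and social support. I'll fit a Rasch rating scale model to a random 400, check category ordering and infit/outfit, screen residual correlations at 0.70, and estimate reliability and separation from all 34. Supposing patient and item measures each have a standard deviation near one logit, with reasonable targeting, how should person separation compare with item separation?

Let's write separation as the true spread of the measures divided by their typical error. Our two spreads are about equal, so the comparison comes down to information. Each patient is measured by 34 responses, and each item by 400.

A reasonably targeted four-point response supplies roughly 0.5 units of information. That gives us about 17 per patient, for an error near 0.24 logits, and about 200 per item, for an error near 0.07. Dividing one logit by each gives separations of roughly 4 and 14.

Now suppose our person separation proved misleading although every check passed. Working backwards, we would look at the 0.70 residual screen. The fatigue, swallowing and support pairs could correlate at 0.4 or 0.5, pass, and be counted as independent evidence. How much could that matter? Even if all three pairs were perfect duplicates, the error variance of the total would rise from 34 units to 40, making the real error about 8% larger. A separation of 4 would become about 3.7, and realistic dependence would cost about half that. We can inspect those pairs at a lower threshold, but they won't change the comparison.

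We might also worry that such varied complaints form several dimensions, which infit and outfit can miss. That would affect what the total means, and a principal components analysis of residuals would help reveal it. However, weakly related items mainly hurt separation by compressing the patient spread, and we have already supposed that it is one logit.

So we should expect person separation to be much lower than item separation, roughly 3.5 to 4 against 13 to 15, with reliabilities around 0.93 and above 0.99. The ratio is about the square root of 400/34, or 3.4. That gap follows from having more patients than items, and the person figure is itself very good.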